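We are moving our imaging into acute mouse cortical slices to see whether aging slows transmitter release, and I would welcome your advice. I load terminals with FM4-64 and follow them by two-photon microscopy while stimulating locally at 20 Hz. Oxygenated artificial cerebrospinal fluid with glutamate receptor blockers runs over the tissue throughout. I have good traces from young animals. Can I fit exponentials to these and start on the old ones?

Change the perfusate before using the old mice. A terminal dims only when dye gets clear before its membrane is taken back. FM4-64 detaches slowly, and fluid passing over a slice cannot ensure that it leaves the tissue. Your fits could thus understate release, possibly by different amounts at each age.

First, add a β-cyclodextrin scavenger, either Captisol or Advasep-7, starting near 1 mM. Begin after loading and leave it running through every train, since that is when vesicular dye becomes exposed.

Next, at matched depths in both age groups, run FM4-64 with and without scavenger, plus FM2-10 with it. FM2-10 comes off membranes much more readily, so faster destaining means clearance still needs improving. This approach rests on hippocampal cultures, and other groups' results vary, which makes your own check essential.

Finally, subtract the residue after exhaustive stimulation, normalize to baseline, and divide each window's rate of decline by its initial brightness. Use an exponential only if that quantity is stable. Repeat the young animals too, because rates obtained without scavenger are not directly comparable.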